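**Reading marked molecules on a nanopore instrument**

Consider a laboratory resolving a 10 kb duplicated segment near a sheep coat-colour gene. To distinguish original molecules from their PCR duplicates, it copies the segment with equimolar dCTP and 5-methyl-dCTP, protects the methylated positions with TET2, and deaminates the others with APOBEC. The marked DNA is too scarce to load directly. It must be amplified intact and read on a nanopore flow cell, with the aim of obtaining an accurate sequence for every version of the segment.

The decisive choice is to supply 5-methyl-dCTP a second time, during amplification. A conventional PCR appears adequate because marking is complete, yet it may produce hardly any intact product from enzymatically converted DNA of this length. That difficulty arises before sequencing, whatever the instrument. Replacing part of the dCTP can overcome it while preserving the marks, since both forms of cytosine pair with guanine. Stabilization of the AT-rich duplex is a possible but unproven explanation, and cooler extension should not be assumed to do the same job.

1. Select a long-range enzyme able to read uracil and incorporate the modified nucleotide. Primer sites must resist conversion or convert predictably.
2. Prepare 50 µl of template, enzyme and 1× buffer, with about 2 mM total magnesium and each primer at 0.3 µM. Begin with dCTP and 5-methyl-dCTP at 100 µM apiece and the other three nucleotides at 200 µM apiece.
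3. Include a conventional reaction for comparison. Experience with the additive is slight, and the gain may differ between polymerases.
4. Denature for two minutes at 94 °C. Each cycle then comprises 15 seconds at 94 °C, 30 seconds of annealing and 10–15 minutes at 65–68 °C. Strengthen denaturation if necessary.
5. Examine samples from cycles 15 to 30 on a gel, and adopt the earliest point with sufficient full-length DNA. Troubleshoot the methylated proportion first and the extension temperature second.
6. Sequence a small portion before committing the rest. The product's artificial methylation may disturb basecalling, and it says nothing about methylation in the sheep.
7. Verify conversion of roughly 40–60% of cytosines, group reads by pattern, and reject molecules that switch haplotype.
8. Restore the original bases using an unconverted sample. Combine at least ten templates per version, because each template carries around seven substitutions that deeper reading of it will not remove.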